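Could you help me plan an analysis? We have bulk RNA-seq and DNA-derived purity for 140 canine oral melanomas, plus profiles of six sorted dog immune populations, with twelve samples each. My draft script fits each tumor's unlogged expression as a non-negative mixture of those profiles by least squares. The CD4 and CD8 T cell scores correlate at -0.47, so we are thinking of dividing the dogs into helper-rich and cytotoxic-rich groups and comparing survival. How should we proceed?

Before grouping the dogs, test whether a few extreme genes created that split. A tenfold larger residual counts a hundredfold in squared error. Because the CD4 and CD8 profiles are similar, one overexpressed gene can push their shared signal toward whichever fits it better, raising one score and lowering the other.

1. Keep immune signature genes that correlate negatively with purity (r ≤ -0.2, P ≤ 0.05).
2. Batch-correct tumors and references together, and build median profiles. Keep only one of any cell types correlated at 0.9 or above.
3. Drop the union of each reference's top 1% most expressed signature genes.
4. For each tumor, minimize Σ_g (Y_g − Σ_c f_c X_gc)² with f_c ≥ 0. Here Y is tumor expression, X is reference expression, g indexes genes, and c indexes cell types.
5. Calculate the Pearson correlation between CD4 and CD8 scores across tumors.
6. If r ≤ -0.3, find the most expressed remaining signature gene in each tumor. Remove all those genes from every tumor and the reference, then refit.
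7. Repeat until r exceeds -0.3, and take those scores into the survival analysis.

Steps 6 and 7 matter most, since step 3 misses genes that are moderate in sorted cells but enormous in melanomas.

Report the removed genes and both correlations. Your stopping rule selected the final value, so it validates nothing. Confirm that few genes were lost and that discriminating markers remain. The cutoff is a heuristic, and better accuracy against measured counts is unproven, so stain some tumors for both subsets. Keep an inverse relationship if staining confirms it.

If the anticorrelation persists or the markers run out, report combined T cells. In either case, compare each score only across these melanomas, and do not treat the quotient of the scores as a CD4:CD8 cell ratio.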